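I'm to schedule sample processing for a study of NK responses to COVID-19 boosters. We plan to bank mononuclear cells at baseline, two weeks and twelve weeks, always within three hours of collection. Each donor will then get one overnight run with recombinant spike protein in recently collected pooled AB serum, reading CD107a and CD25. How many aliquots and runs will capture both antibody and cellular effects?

Uneven processing delays would be the usual fear, but the three-hour limit covers that. What bothers me is that we'd standardise one of the very things we hope to see change. If a common ingredient supplies the trigger, every time point may just report that ingredient.

A recent adult pool almost certainly contains anti-spike IgG. It could activate baseline cells and flatten the time course, and with only cells banked we'd have no way back to the donors' circulating antibodies. With influenza, pooled serum can sustain CD107a and CD25 so that vaccination hardly shifts them, and CD25 follows IgG and type I interferon without detectably requiring IL-2. Labs don't all get the same results, and for spike this is only my suspicion.

The first booking will therefore be a pilot with intact and protein G-depleted portions of one lot. I'll confirm removal by spike ELISA, then see whether CD107a and CD25 drop while IFN-γ persists, and whether anti-IL-2 lowers IFN-γ.

If so, each donor gets two runs. One compares all visits, thawed together, by IFN-γ after 18 hours in both media, with donors grouped by cytomegalovirus status. The other compares pre- and post-booster plasma on the same baseline cells by six-hour CD107a, separately for each vaccine type and allowing for either direction. I'll bank plasma and cells at every visit, with at least one additional vial of baseline cells.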